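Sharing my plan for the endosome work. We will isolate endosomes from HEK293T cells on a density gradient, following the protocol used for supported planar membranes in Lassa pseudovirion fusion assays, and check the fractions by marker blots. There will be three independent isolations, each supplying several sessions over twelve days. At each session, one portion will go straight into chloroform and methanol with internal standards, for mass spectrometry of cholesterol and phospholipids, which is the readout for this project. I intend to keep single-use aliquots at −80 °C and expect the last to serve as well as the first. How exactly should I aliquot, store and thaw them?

Your protocol comes from fusion work, where freezing could matter because it ruptures vesicles and can impair proteins. But your sample goes into chloroform and methanol, which destroys that organisation anyway. What has to survive is the amount of each lipid in the tube.

So what could distinguish day twelve from day one? Endosomal lipases could generate lysolipids, and unsaturated chains can oxidise, but both should be slight over twelve days at −80 °C. Time spent thawed matters more, and single-use aliquots keep it short. Membranes might aggregate or leak, which would bias a subsample or a recovered pellet, but extracting the whole aliquot makes that irrelevant. A fresh first portion would have a different history from the others, so simply freeze them all. Instrument drift between sessions could mimic ageing, but your internal standards should largely absorb it.

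I am confident you can go ahead as planned. For each isolation, pool the chosen fractions on ice, set aside material for blots and protein measurement, and mix gently as you dispense equal volumes, say 50 to 100 µL, with a couple of spares. Use freezer-safe, solvent-compatible glass vials with PTFE-lined caps and room for the extraction. Keep the samples in their existing buffer, with no added cryoprotectant. Freeze them promptly on dry ice and store them together towards the back of the −80 °C freezer.

At each session, carry one vial over on dry ice, add cold methanol and internal standards as it begins to thaw on ice, and then add chloroform, counting the sample volume as water in your solvent ratio. Vortex and extract the entire contents in that vial. Handled this way, the last aliquot should serve as well as the first.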